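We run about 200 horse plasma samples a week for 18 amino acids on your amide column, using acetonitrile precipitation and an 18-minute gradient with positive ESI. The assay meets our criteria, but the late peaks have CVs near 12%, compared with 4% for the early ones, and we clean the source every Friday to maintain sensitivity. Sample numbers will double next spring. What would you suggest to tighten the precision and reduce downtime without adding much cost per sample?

I would start by putting less plasma on the column and giving the late peaks their own labelled internal standards. Their poorer precision most likely reflects variable suppression by sodium and potassium, which partly survive precipitation and are retained on amide columns.

1. Dilute extracts another three to five times, or inject less, provided your weakest analyte stays quantifiable. This reduces both suppression and fouling.
2. Add a labelled amino acid mix to the precipitant, if you don't already. The amount needed per sample is small.
3. Divert the void and column wash to waste. Locate the salt by post-column infusion, and divert that too if it falls between analytes. Otherwise, adjust the gradient to separate it.
4. If late retention times wander, allow at least ten column volumes of re-equilibration. If peaks tail, try 10 to 20 mM ammonium formate at pH 3 in both mobile phases.

Trial this with ten injections of one pooled extract at each dilution, plus six separate preparations. If only the preparations scatter, polar amino acids may be precipitating, so try three volumes of acetonitrile containing 25% methanol. Keep phospholipid removal plates as a fallback, given their cost.

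At 400 samples you will need 120 instrument hours weekly before QCs, so revalidate before spring and let QC response determine when you clean.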